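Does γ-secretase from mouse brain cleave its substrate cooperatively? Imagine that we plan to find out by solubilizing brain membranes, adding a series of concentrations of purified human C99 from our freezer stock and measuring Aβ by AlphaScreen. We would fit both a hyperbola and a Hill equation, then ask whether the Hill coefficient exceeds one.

A sagging foot on the curve can raise the Hill coefficient whatever its cause. In one solubilized-membrane AlphaScreen assay, frozen C99 reportedly produces such lags and steps, increasingly so beyond a week at −80°C, while fresh C99 gives a hyperbola. The reason is unsettled, and we would have to check whether brain membranes show the same thing. A high plateau is no reassurance, because affected stocks still reach one, and synthetic standards do not test the reactions.

To examine our stock, we would run triplicates and inhibitor blanks at the lowest C99 concentration. We would then read three twofold dilutions, all in the linear range, against standards with equal C99. Replicates should agree, and each dilution should halve the blank-corrected Aβ concentration within replicate error. Notice why this helps. Cooperativity governs how much product forms, but it cannot change how finished product dilutes. A stock that misses either requirement is set aside.

Because our whole claim rests on the foot of the curve, we will fit the Hill equation to reactions started with just-purified C99.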